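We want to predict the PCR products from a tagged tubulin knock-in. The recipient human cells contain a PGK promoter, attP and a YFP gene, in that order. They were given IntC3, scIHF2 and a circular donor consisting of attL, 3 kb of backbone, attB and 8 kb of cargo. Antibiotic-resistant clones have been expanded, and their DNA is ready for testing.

The telling detail is that the donor has attL in addition to attB. IntC3 preferentially pairs the pad with attL, without excising the backbone beforehand.

Write attP as POP′ and attL as BOP′, where O is the crossover region. Travel along the chromosome through P and cross into the donor. You leave through its P′ arm, so the first junction is POP′, or attP. One crossover incorporates a complete circle, so you pass through all 11 kb before reaching the B arm of attL. Crossing back gives BOP′, or attL. Hence the locus reads:

PGK – attP – backbone – attB – cargo – attL – YFP.

It follows that PGK–backbone and distal cargo–YFP primers give short products. The obvious PGK–cargo product is about 3 kb longer than attB entry predicts, and will probably fail under short extension.

Run that reaction anyway, along with backbone–YFP. Short products from both indicate attB entry, whereas short PGK–cargo and cargo–YFP products indicate a backbone-free circle. The preference itself is thinly documented, so sequence both junctions in subclones.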